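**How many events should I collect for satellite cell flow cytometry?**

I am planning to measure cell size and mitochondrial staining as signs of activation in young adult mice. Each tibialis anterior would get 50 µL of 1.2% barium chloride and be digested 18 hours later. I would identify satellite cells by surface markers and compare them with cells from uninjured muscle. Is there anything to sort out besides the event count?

**Best answer:** The pairing of 50 µL with an 18-hour harvest is what stands out. That injection leaves far fewer detectable satellite cells in the tibialis anterior than 10 µL does. Your cytometer samples the same depleted muscle that a microscope would. Acquiring more events or pooling mice will smooth your histograms, but they will still represent a small remnant.

Use 10 µL per muscle, keeping the barium chloride at 1.2% in sterile demineralised water. Expect Pax7 counts to fall by around half even so, and interpret your activation signals as belonging to the cells that are left. Run counting beads with both injured and uninjured samples, so you can report cells recovered per muscle as well as percentages.

Digestion also mixes damaged tissue with any patches the small injection missed, and cells from those patches may still be resting. Set aside identically injected muscles, section them at several levels, and score damaged and intact zones separately. If much is spared, refine your needle placement first, then run the flow experiment with 10 µL.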